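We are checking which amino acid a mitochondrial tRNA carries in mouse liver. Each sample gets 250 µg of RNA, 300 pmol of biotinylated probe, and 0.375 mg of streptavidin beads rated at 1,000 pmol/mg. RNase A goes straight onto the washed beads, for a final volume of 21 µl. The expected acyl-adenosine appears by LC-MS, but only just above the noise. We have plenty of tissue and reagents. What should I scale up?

Scale up the liver RNA to 500 µg, expecting a useful but perhaps less than proportional gain. Leave the beads alone, since they already match the starting rule of 1.25 × probe ÷ capacity, or 0.375 mg. A bigger pellet has little more probe to catch, and it can impair product recovery from a tiny digest so much that doubling it forfeits most of your peak. This has not been established across tRNAs, so compare half, the same, and double your bead mass on one extract, and retain the least that gives nearly full signal.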